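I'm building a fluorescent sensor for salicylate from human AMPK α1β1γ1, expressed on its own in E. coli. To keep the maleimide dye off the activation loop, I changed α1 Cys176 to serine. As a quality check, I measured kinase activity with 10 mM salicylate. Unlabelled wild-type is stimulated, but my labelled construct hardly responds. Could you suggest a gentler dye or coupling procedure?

Test the unlabelled mutant before changing dyes. Bacterial wild-type typically phosphorylates itself on over half its β1-Ser108 sites, which stabilises the salicylate pocket. C176S appears to lose this modification, so even undamaged protein should respond weakly. This has not been widely replicated, so compare your stocks on pSer108 and total β1 blots. Next, give both proteins CaMKK2 and MgATP, following pThr172 and pSer108 until neither rises further. The mutant should now respond. Finally, compare labelled and mock-labelled portions of that treated mutant. A loss there would implicate the dye.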